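A fly physiologist would naturally assume that if cholesterol gets hormone-deficient larvae to moult, it has supplied what they lacked. I read that it can carry a generally feeble hormone pathway through just one moult, probably on residual enzyme activity, without restoring development.

I also read about Hydra, where gadolinium produces many more fluid-engulfing cups but no detectable gain in dye-filled vesicles, for reasons still unsettled. Anyone who cut animal numbers on the strength of the cups would run short. Both mistakes credit an unfinished process with its ending.

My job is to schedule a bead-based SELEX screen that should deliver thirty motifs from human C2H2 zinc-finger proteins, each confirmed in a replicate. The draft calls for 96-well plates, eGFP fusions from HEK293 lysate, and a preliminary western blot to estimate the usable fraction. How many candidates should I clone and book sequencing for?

I too would be budgeting from an intermediate, which silently assumes that nothing is lost afterwards. The band is my moult or cup. If nine in ten blotted well, I would clone about 34 and finish with perhaps six motifs.

I need rates for the finished result, and those have to be looked up. They are roughly one in six for lysate and a little over half for wheat germ extract, with the cause unknown. Thirty motifs therefore means around 180 candidates in lysate, or 55 in wheat germ. I'll choose wheat germ and clone 65, since the rates are loose. At 5 µL per selection per cycle, duplicate selections need 650 µL of reaction each cycle. I'll revise the schedule from the first batch's motif count.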